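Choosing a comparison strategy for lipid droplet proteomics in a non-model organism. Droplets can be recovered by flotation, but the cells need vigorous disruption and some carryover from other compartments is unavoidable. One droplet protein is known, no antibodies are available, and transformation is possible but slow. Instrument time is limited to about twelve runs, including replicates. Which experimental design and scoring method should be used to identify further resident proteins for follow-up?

Use a small protein correlation profiling experiment, with four fractions from each of three biological replicates. Score both abundance in droplets and distribution across fractions.

1. Collect total lysate, the 100,000 g membrane pellet, the soluble fraction and droplets refloated two or three times.
2. Run equal peptide amounts in randomized order with label-free quantification, preferably DIA. Delipidate the droplets first and process the other fractions the same way.
3. Keep proteins with at least two peptides in all three droplet samples. Retain those missing from the other fractions, flagging any ratios that depend on imputation.
4. Calculate log2 droplet enrichment against each other fraction. Fourfold is a reasonable starting cutoff, supported by limma at 5% FDR. Also admit roughly the top 10% by droplet abundance (iBAQ), whatever their ratios. Real coat proteins can look unenriched, possibly because harsh disruption spreads them into the controls.
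5. Set aside obvious ER, mitochondrial and cytosolic contaminants. Check that droplets stain intact and your known protein is abundant, but don't set cutoffs or reject the prep on its ratio. One positive is too few to train a classifier.
6. Tag the best three to five, screening transiently or in yeast first if practical. In a crude prep, start from the most abundant, break ties by enrichment and include an unenriched one. This ranking is provisional, so weight enrichment more if your known protein enriches strongly.

If sticky contaminants dominate, replace the soluble fraction with crude droplets, since residents should gain share during washing. If you can afford TMT, multiplexing buys more fractions, though it compresses ratios. Save proximity labelling for later, because it needs a validated transgenic line.

Keep a second list of proteins shared with membranes, as strict scoring penalizes genuine ER and droplet dual residents.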